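A peptide with four uncut sites is invisible to a database search that allows only two. Brief, hot trypsin digestion of bacterial extracts leaves many such peptides, and although the mass spectrometer records them, their sequences are never scored. Analysts recover them by loosening the limit.

Any entry requirement modelled on typical cases can silently exclude a whole class of real ones.

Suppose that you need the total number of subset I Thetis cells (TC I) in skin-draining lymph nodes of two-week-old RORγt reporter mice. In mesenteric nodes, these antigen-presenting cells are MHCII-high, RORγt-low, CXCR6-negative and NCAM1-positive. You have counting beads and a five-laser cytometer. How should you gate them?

The marker that customarily admits cells to this family is weak in the wanted member, so expect a possible undercount.

| Peptide search | Cell count |
|---|---|
| Two-site limit | RORγt-positive gate |
| Partly cut peptides | Dimmest TC I |
| Too few identifications | Too few cells |

In two-week-old mesenteric nodes, requiring the reporter misses about 40–50% of TC I, and RORγt fate mapping fails to label most of those missed. In skin-draining nodes, a similar loss is only a suspicion.

Unlike the search limit, this requirement must go entirely, because the missing cells give no reporter signal. Count live, single, CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells regardless of RORγt. Before trusting the total at this new site, sort and sequence the reporter-negative fraction to check that it is TC I.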